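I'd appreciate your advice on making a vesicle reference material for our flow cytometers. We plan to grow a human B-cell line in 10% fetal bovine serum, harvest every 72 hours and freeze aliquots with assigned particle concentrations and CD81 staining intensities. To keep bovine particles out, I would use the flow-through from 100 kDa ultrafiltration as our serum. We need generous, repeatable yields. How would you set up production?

Reconsider the serum before scaling up. Your filter removes most of its protein, and a B-cell line gives lower metabolic readings in 10% serum filtered at 100 kDa than at 300 kDa. If lost growth factors are responsible, changing filter brands at the same cutoff should help little.

Try polyethylene glycol (PEG), which removes a similar share of particles and spares about four times the protein. Mix four volumes of serum with one of 50% w/v PEG 6000, let it stand overnight at 4°C, and centrifuge for 30 minutes at 1,500 × g. Sterile-filter the supernatant and start at 5%, equivalent to 4% serum and up to 0.5% PEG.

That level suits adipose stem cells, but I would want to see your line grow in it, especially at 10%, where the PEG doubles. For every lot, compare 72-hour cell counts in untreated, filtered and PEG-treated serum at matched concentrations. Run cell-free blanks and a PEG-only staining control.

If growth or staining changes, ultracentrifuge serum diluted to 25% at 120,000 × g for 18 hours. If both hold steady, make your reference batch with PEG-treated serum.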